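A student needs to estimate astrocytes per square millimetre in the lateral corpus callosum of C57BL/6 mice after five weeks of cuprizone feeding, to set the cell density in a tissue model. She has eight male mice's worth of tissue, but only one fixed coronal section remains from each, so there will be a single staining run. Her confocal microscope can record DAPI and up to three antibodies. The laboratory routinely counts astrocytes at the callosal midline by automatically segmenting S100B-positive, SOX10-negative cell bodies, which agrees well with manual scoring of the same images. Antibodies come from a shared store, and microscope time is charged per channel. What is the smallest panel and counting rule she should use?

The number is going into a model as an absolute density, so any astrocytes she misses become a direct error. At a few hundred cells per square millimetre, a few tenths of a square millimetre per mouse gives her around a hundred cells each. Counting noise across eight mice is then only a few percent. A marker that missed a quarter of the population would matter far more.

Could I drop SOX10? After five weeks of cuprizone, mature oligodendrocytes are depleted, but precursors and new oligodendrocytes are accumulating, and some express S100B. They could rival astrocytes in number, so that channel stays. Microglia may be more numerous still, but generally lack S100B, and requiring a stained cell body around a nucleus should exclude most without a dedicated antibody.

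What I cannot establish is that S100B finds all the astrocytes here. Agreement with manual scoring shows that the software sees what a person sees, but both would miss an unstained cell. She is also moving from the midline to a lateral region, in injured tissue where astrocyte states and marker levels vary. I have no grounds for assuming that coverage is complete, and she cannot return to spare sections.

GFAP is a sensible complement because reactive white matter astrocytes express it strongly. Alone, its tangled processes make cell bodies hard to assign, and requiring both markers would only shrink the count further. Accepting either marker around a nucleus recovers cells while counting each once. One extra channel is cheap compared with eight irreplaceable sections.

I would have her use DAPI, S100B, SOX10 and GFAP. She should count each SOX10-negative nucleus whose own cell body is positive for S100B, GFAP or both, and divide by the lateral callosal area sampled. She should confirm GFAP-only cells in z-stacks to reject passing processes. Undercounting by S100B alone is an unproven risk, but I am fairly confident it justifies the extra channel.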